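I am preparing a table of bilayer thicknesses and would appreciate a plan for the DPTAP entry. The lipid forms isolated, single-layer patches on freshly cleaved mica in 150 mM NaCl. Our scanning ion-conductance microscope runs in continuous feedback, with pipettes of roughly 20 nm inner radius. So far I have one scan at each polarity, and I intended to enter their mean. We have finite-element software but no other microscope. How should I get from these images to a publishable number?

Leave the mean out of the table. Each height is the thickness plus the pipette's standoff over lipid minus its standoff over mica. Standoff is largest near zero charge and declines on both sides. Switching polarity roughly mirrors that curve, so the mean can remain wrong by nanometres.

With no stacked patches and no atomic force microscope (AFM), you need to model the standoffs.

1. Image one field at +100 and −100 mV with a 99% setpoint, allowing 2–5 minutes after the switch.
2. Level, align and subtract the scans. Read Δh = h(−100) − h(+100) from the spacing of the lipid and mica histogram peaks.
3. Convert this to charge contrast using σ_lipid − σ_mica ≈ 5.8 Δh, with σ in mC/m² and Δh in nm. The factor suits your salt and radius at these settings.
4. Simulate axisymmetric Poisson–Nernst–Planck approach curves from −50 to +50 mC/m² at both biases, and extract the standoff d(σ, V) at your setpoint. Make the mesh near surfaces finer than the Debye length, about 0.8 nm. Enter your own radii and cone angle, because standoff scales with radius. A typical wall charge is −25 mC/m².
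5. Take repeated approach curves on bare mica at both biases, in quick succession to limit drift. Find the σ_mica that reproduces d(−100) − d(+100), then add the contrast to obtain σ_lipid.
6. Calculate t = h(V) − d(σ_lipid, V) + d(σ_mica, V), and list both raw heights beside it.

Label t an estimate, with uncertainty of at least about a nanometre. The model has been checked on only a few gel-phase lipids, and only for deriving charge from known thickness. Your two corrected values will agree largely by construction, so seek a real check by preparing stacked patches and measuring a lipid-to-lipid step, or by borrowing an AFM and imaging at about 100 pN.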